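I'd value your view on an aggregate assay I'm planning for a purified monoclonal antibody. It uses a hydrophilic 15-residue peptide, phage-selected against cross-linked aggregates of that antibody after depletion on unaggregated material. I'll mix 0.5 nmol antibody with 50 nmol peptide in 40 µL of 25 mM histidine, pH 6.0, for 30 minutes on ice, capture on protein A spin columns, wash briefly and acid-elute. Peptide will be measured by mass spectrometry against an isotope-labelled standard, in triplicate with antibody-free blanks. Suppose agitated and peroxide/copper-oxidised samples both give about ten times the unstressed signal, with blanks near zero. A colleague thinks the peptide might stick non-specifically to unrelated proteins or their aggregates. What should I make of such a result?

The assay measures peptide that stays with captured antibody through a wash. Near-zero blanks exclude appreciable retention by the column alone, while the unstressed sample accounts for binding to native antibody and liquid carryover. The tenfold rise therefore requires something produced by stress.

Binding to unrelated proteins could explain it only if enough were present, survived the capture step and retained much more peptide after both treatments. In a purified antibody, these are trace impurities, and they are the same in stressed and unstressed samples. A hydrophilic peptide depleted against unaggregated material is also a poor candidate for general stickiness. It might recognise aggregates of other proteins, but that would limit its use in mixtures without undermining this comparison.

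Protein A capture was developed for soluble, folded IgG and relies on an intact Fc binding site. Stressed material only partly meets that requirement. Oxidation of Fc methionines weakens binding, and large aggregates may enter the resin poorly, lodge in it or elute incompletely. These effects could appreciably alter the size of the signal, but mostly by losing antibody and its bound peptide. They are unlikely to create a tenfold increase, and any trapped particles carrying peptide would themselves be aggregates.

The peptide might also recognise oxidised or partly unfolded monomer. That is possible for the copper-treated sample, but agitation causes little chemical modification and gives the same rise. Aggregation is the simplest shared explanation.

The result is good evidence that the peptide detects aggregate-associated structure in this antibody under both stresses, and the colleague's concern does not overturn it. It does not imply ten times the aggregate mass, or equal amounts in the two samples, because binding sites and recovery can differ by aggregate type. For quantitative use, measure the antibody recovered in each eluate and calibrate with characterised aggregates spiked into monomer.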